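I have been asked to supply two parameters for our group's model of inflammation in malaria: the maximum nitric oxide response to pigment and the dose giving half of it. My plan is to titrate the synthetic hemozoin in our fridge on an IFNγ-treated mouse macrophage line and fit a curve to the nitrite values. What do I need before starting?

A hemozoin dose-response curve belongs to the preparation that produced it. Clumped nanocrystals from loosely controlled precipitation do more per microgram than parasite-sized synthetic crystals in a mouse macrophage line, although I don't know whether ours behaves that way. Even a beautiful fit could hand the modellers a description of our vial.

Could I just scale the response down? No, because being stronger than another synthetic batch doesn't make something stronger than natural pigment. Acid-precipitated hemozoin with no size measurement can give less nitric oxide than the real thing in IFNγ-treated mouse lines. I might adjust in the wrong direction.

First I need scanning electron micrographs. Unless they show uniform crystals of 0.8–1.0 µm, I'll remake the stock, dripping in the acid while stirring, and image it again. Correct size still won't guarantee correct activity, so the essential job is to titrate natural pigment on the same plates, expressing both doses as heme.

If the curves repeatedly agree, I'll submit the synthetic fit for nitrite only. If they don't, I'll document the gap and send the natural pigment's parameters.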